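Many assays report an activity only when something else happens too. Enzymes that cut bacterial walls, for example, are detected as clear bands in a gel containing wall material. Clearing requires that material to be lost, and weak enzymes can leave no band, probably because a tightly linked mesh survives a few cuts.

Likewise, geneticists may judge a DNA-cutting enzyme by whether it kills yeast. Near an expendable chromosome tip, cells rebuild the end and survive efficient cutting. In both cases the work is done, but its expected consequence never arrives.

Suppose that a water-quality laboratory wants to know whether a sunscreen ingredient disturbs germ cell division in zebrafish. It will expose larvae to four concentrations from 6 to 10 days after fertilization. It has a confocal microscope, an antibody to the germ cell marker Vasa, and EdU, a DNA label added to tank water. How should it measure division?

EdU carries its own added condition, incorporation, and cells that miss such a condition vanish from the tally. Division corresponds to cutting, and a fluorescent nucleus to the clear band or dead yeast. If exposed and unexposed fish both read zero, a harmful ingredient could pass.

At this age, multiplying germ cells can indeed stay unlabelled, probably through poor incorporation, while most surrounding cells glow. Those neighbours therefore validate nothing about them. The evidence is mixed, so check EdU against rising germ cell counts in untreated fish.

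For the screen, stain for Vasa and phospho-histone H3, a division mark that cells make themselves. Amplify with tyramide and score nucleus-wide signal, which can mark over half of normal germ cells at day 10. Compare stage-matched groups, and confirm differences with counts through day 14.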